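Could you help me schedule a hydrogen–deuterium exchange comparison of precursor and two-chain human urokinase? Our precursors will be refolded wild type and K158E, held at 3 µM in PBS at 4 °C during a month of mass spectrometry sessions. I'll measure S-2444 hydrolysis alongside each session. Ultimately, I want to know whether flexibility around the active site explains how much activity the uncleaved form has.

Protect the stocks first, or you may attribute contaminating enzyme's activity to precursor flexibility. Stored your way, wild type activates itself, gaining about tenfold in activity in a month. Even plasmin-resistant K158E reads slightly higher.

A workable plan, though its degree of protection is unestablished, is to store both with 10 mM benzamidine. Remove it by size exclusion just before each session, then label and assay immediately. Two-chain enzyme passes through with the precursor, so interpret your exchange data using those rates only as upper bounds on precursor activity.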